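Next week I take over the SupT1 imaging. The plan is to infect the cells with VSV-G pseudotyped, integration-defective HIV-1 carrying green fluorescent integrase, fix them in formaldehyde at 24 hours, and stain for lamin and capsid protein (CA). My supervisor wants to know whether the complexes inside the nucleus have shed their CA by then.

SupT1 is a T cell line, and that changes the preparation. Either PF74 or methanol exposes nuclear CA in HeLa-derived cells, but here efficient staining takes both. Otherwise, CA that antibodies can't reach will look shed, however bright the cytoplasmic particles are.

I'll add 15 µM PF74 from 22 to 24 hours, fix, permeabilize, then give 10 minutes in ice-cold methanol. Since the drug can open and relocate capsids, I'll measure position, integrity and DNA exposure without it. I'll judge CA retention from the doubly treated cells.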